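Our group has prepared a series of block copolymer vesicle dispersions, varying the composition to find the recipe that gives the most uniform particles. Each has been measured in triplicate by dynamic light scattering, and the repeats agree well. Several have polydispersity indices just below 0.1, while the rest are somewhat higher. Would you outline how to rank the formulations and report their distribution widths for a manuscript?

Base the ranking on radius spreads fitted from small-angle X-ray scattering (SAXS), with TEM of every candidate. An index below 0.1 can belong to a broad or mixed dispersion, and neighboring values can be ordered backwards, because the signal favors aggregates over small particles. Agreeing triplicates demonstrate precision alone.

Use the micrographs to find small spheres, which even a good SAXS fit can miss. Then measure dispersions near 1% w/w, reaching below q ≈ π/R for mid-membrane radius R.

Fit a vesicle model giving R and membrane thickness T their own Gaussian distributions. Fix the stabilizer's Rg at √(contour length × Kuhn length/6), and model instrumental smearing, which otherwise resembles breadth. Aggregated or multilamellar samples require another model.

Report σR/R, the standard deviation over the mean, as the width instead of √PDI. As rough guides, 15% is relatively narrow and 30% is broad. Comparing 2(R + T/2 + 2Rg) with the z-average checks size only.

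Should SAXS be unavailable, measure several hundred vesicles per formulation by cryo-TEM. Until then, report the DLS values and leave similar formulations unranked.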